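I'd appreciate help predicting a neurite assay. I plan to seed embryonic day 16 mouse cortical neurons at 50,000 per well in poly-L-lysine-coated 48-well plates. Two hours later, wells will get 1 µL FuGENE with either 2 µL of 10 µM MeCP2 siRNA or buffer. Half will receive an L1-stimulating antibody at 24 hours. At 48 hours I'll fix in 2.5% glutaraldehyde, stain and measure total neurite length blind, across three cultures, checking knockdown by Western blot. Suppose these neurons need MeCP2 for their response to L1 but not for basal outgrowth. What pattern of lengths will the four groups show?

Your comparison with buffer leaves open whether siRNA itself, regardless of sequence, could stress newly plated neurons and shorten their neurites. You are adding 20 pmol, or roughly 40 to 80 nM in 250 to 500 µL, which is an ordinary dose. All wells receive FuGENE, so the reagent's own toxicity is largely shared. General stress should also shorten neurites without antibody, which your siRNA-only group would reveal. To mimic your hypothesis, it would have to remove the L1 response while sparing basal growth, and that is much less likely than a small reduction in both. A non-targeting siRNA would strengthen the attribution, but this risk doesn't change my prediction.

The more substantial question is whether enough MeCP2 disappears in time. Primary neurons are hard to transfect, and the antibody arrives only 22 hours after the siRNA. In your favour, short duplexes need only reach the cytoplasm, and MeCP2 is still relatively low and accumulating in embryonic neurons, so blocking synthesis can matter quickly. Depletion also continues through the stimulation period. Incomplete knockdown is plausible and would leave some response, but erasing the pattern would take a delivery failure that your Western should expose. Use unfixed sister wells for that blot, ideally including a 24-hour sample.

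I expect three similar groups and one longer one. Buffer without antibody will set the baseline, and buffer with the L1 antibody will give clearly greater total neurite length. MeCP2 siRNA without antibody will be close to baseline, and MeCP2 siRNA with antibody will also be near baseline, perhaps slightly above it in proportion to the neurons that escape knockdown. The result that supports your hypothesis is the interaction, with the antibody adding much less length in siRNA wells than in buffer wells.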